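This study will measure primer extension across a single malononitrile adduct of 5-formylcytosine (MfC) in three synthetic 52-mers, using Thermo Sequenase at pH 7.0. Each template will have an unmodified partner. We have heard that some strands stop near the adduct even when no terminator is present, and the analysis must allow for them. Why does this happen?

The stops follow A insertion. The polymerase places both A and G opposite MfC, despite the adduct's reputation for reading as T, and it pauses after A. What makes that A hard to extend remains unexplained.

We will score stalling as the intensity of bands around MfC divided by that of full-length product, subtracting the same ratio for the unmodified partner. Favouring G reduces stalling without abolishing it, so a score above zero will not disqualify a reaction. All extensions will contain dGTP raised to 150 µM, dATP lowered to 37.5 µM, and dCTP and dTTP at 75 µM each.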